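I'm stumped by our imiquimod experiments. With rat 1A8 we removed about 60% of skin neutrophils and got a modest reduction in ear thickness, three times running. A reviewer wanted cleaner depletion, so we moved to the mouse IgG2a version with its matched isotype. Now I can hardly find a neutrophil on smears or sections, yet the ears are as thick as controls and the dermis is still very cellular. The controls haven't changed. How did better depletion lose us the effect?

My best bet is that monocytes are now driving the swelling. Mouse IgG2a 1A8 can clear neutrophils while raising monocytes in blood and inflamed skin, whereas the less efficient rat version may leave them unchanged. Extra monocytes could hide the benefit, but that needs testing. Your smears and sections show that neutrophils are gone, so find out what is filling that dermis.

1. Profound depletion may have provoked compensation. Clearing dying neutrophils normally restrains IL-23, so losing them from tissue can raise IL-17 and G-CSF, with monocytes and macrophages sustaining inflammation. Titrating back to about 60% depletion should then restore the benefit.
2. The new antibody may add inflammation itself. Mouse IgG2a engages activating Fc receptors strongly when coating cells, which the isotype cannot mimic. Try a lower dose, started several days before imiquimod.
3. The original benefit may have depended on the rat antibody, for example through an immune response to coated cells. Suspect this if the two formats differ at equal depletion and monocyte counts.

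First stain existing sections from both series for F4/80 and CD3, and measure epidermis and dermis separately, since calipers can hide an epidermal improvement. Then compare rat 1A8 with full and reduced doses of the mouse version, including both isotypes and an antibody group without imiquimod. Count monocytes, macrophages and gamma delta T cells per ear, since percentages rise automatically when neutrophils disappear, and measure Il17a and Il23a. Count blood monocytes per microliter too, gating without the masked Ly6G.

If monocytes are increased, test them with CCR2 blockade, and base your conclusion on a regimen verified to leave them stable, whether rat 1A8 or genetic neutropenia. I'd show the reviewer both datasets with these counts, as the new result alone doesn't rule out a neutrophil contribution.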